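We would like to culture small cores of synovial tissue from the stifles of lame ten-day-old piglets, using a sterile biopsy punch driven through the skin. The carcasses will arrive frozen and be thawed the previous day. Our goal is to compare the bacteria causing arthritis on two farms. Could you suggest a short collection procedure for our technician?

The customary preparation is a quick flaming, but in thawed piglets that leaves about two thirds of joint swabs with mixed flora, and your punch crosses the same skin. Have your technician apply 70% alcohol, flame for 2–4 seconds and then take the core, keeping only synovial tissue. With swabs, this preparation approximately halves mixed cultures, to just under a third. The gain with punches is unproven, so begin this way and track your mixed share. Because growth alone doesn't prove arthritis, compare the farms using purity, amount of growth and lesions together.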